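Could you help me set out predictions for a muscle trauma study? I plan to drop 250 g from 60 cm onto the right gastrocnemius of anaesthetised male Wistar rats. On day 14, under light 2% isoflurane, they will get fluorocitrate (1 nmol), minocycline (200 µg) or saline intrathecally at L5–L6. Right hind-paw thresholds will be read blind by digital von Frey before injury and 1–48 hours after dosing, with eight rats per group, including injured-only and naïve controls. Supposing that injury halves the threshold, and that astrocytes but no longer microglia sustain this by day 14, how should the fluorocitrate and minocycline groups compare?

The comparison depends on whether each drug acts on its target during the readings, and whether anything else shifts withdrawal. Spread through roughly 300 µL of cerebrospinal fluid, 1 nmol of fluorocitrate gives about 3 µM, and several times that near the injection. This is a conventional dose for preferentially inhibiting astrocyte metabolism. Its action develops over an hour or a few hours and is reversible, while the fluid turns over within hours, so early readings should capture it and the last should show recovery.

One concern is that the procedure itself raises thresholds through numbness or weakness. With an illustrative baseline of 50 g and an injured threshold of 25 g, such an artefact would need to add roughly 10–15 g to resemble substantial relief. Brief isoflurane wears off in about 5–15 minutes, well before the first reading, and puncture at L5–L6 lies below the cord proper. The saline group shares both. Fluorocitrate at this dose generally spares normal withdrawal and movement, so an artefact that large is unlikely, and a brief gait check would reveal the occasional impaired rat.

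Minocycline is less selective. Its 200 µg is about 400 nmol, or roughly 1 mM after mixing, enough for some direct neuronal action before it clears. That could produce a small early rise without microglial involvement. However, intrathecal minocycline is generally much better at preventing hypersensitivity than at reversing it once established, so this is unlikely to erase the contrast.

Under the stated supposition, fluorocitrate should raise thresholds clearly above both minocycline and saline. As a rough prediction, they should climb from 50% to 70–90% of baseline, peak within about 2–6 hours, and return towards injured levels by 24–48 hours. The minocycline group should stay near the saline and injured-only groups, at about 50–60%, while naïve rats remain near baseline.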